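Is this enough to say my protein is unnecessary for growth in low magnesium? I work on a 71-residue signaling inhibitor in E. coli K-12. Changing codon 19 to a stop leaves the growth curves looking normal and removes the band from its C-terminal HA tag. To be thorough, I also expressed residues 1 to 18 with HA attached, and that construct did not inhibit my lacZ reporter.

Your test fragment carries nine HA residues on just eighteen of its own, while the mutant's peptide carries none. A peptide that short can apparently keep full activity yet lose it when tagged, though nobody knows how often. Your blot cannot see it either.

Make a deletion that spares any overlapping genes. Run the reporter with that strain, wild type and your exact, untagged stop allele. If the stop allele inhibits relative to the deletion, it is not null. Call the protein unnecessary in low magnesium only if the deletion also grows normally there.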